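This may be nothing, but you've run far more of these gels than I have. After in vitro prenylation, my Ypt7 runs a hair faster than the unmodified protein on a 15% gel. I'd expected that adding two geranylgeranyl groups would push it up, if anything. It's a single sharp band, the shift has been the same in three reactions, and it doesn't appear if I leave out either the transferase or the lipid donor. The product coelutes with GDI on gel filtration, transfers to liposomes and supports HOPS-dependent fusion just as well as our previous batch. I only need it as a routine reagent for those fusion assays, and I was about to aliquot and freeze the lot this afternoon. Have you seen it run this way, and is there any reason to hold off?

There's no reason to hold off, so go ahead and freeze it. Prenylated Rabs often run slightly faster than the unmodified protein. The two geranylgeranyl groups add only about 0.5 kDa, and their effect on SDS binding and the shape of the denatured protein probably outweighs that.

Your controls are convincing. The shift needs both enzyme and lipid donor, the single band suggests essentially complete conversion, and GDI binding, membrane transfer and fusion show that the product does everything you need.

For this afternoon, I'd do the following:

- Keep the complex cold and in the buffer that worked for your previous batch, including magnesium to keep the nucleotide bound.
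- Make aliquots large enough for one day's assays, ideally at least 10 µl in low-binding tubes, so that you never need to refreeze.
- Snap-freeze them in liquid nitrogen and store them at −80 °C.
- Record the concentration, noting whether it refers to Ypt7 alone or the GDI complex, since that is easy to confuse months later.

Save the gel image with the batch record and keep a little unmodified Ypt7 too. Running the two side by side will give you a quick check on future prenylation reactions.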